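When does a marker stop identifying a cell? In rat fat stromal cells being converted into myelin-forming oligodendrocytes, O4 seems ideal, since the starting cells lack it. However, the factor Sox10 induces it without completing the conversion, so scoring O4 flatters inadequate recipes.

Location can matter as much as treatment. The G42 mouse line labels rapidly firing inhibitory neurons in neocortex, but a slower, electrically different set in the piriform cortex, which processes smell. In both cases, the link between marker and identity was established in one context and assumed in another.

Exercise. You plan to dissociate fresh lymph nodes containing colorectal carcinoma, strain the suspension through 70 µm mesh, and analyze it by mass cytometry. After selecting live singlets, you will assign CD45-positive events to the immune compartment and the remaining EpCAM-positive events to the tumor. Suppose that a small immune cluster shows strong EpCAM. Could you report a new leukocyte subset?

Solution. Not yet. One marker assigns the compartments, with no independent evidence that it is exclusive in this tissue. Such a rule can admit outsiders and credit their properties to the intended population. CD45 stands where O4 and the reporter stood, and the supposed leukocytes may be carcinoma cells, missing from the tumor count. In blood, some tumor cells do carry CD45, possibly transferred in leukocyte vesicles. Whether they do in these nodes must be checked, and doublets or true leukocytes remain possible.

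Identify white cells by CD3, CD14, CD16, CD19, CD20 and CD56, and use CD45 only to subdivide EpCAM-positive cells. Changing markers will not settle everything, because circulating tumor cells can also carry CD3, CD14 or CD16. Since mass cytometry destroys its sample, reserve an aliquot for fluorescence sorting, and collect lineage-negative and lineage-positive EpCAM-positive events separately. Image them to exclude attached pairs, and ideally profile copy number before assigning them. Tumor cells should show alterations, while leukocytes should not.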